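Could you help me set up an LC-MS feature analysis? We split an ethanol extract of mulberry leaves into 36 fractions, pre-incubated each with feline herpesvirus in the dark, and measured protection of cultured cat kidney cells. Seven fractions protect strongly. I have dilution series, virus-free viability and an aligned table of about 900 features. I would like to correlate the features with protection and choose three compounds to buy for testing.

Correct the protection values before you search the features. Leaf extracts usually carry pheophorbide A, a chlorophyll breakdown product that can inhibit enveloped viruses at tens of ng/mL, even with dark incubation. It concentrates in particular fractions, so inactive compounds eluting beside it could top your shopping list.

1. Quantify it in every fraction by HPLC at 650 nm against an authentic standard.
2. Titrate the pure pigment in three independent runs with your virus, cells and lighting. Findings differ between labs, so this checks whether it matters in yours.
3. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where h is the slope.
4. Calculate c = fraction dose × pigment mass fraction, then excess = measured protection − P(c). Use non-toxic doses, diluting whenever the prediction nears 100%.
5. Find fractions above 80% protection whose excess clears the uncertainty in both measurement and prediction. Look for features enriched there over inactive neighbors.

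Buy your candidates from that list and test them pure. They may still disappoint, since tannins, related pigments or synergy can also produce excess.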